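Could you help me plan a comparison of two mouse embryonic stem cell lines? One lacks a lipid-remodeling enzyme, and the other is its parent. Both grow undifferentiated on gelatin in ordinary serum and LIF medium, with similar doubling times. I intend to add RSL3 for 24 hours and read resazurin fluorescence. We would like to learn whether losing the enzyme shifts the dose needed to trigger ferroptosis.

An RSL3 survival curve reflects the medium as well as the genotype. Mouse stem cell medium usually carries about 0.1 mM β-mercaptoethanol (BME), which can shield motor neurons from RSL3 even in antioxidant-free B27. Inhibiting GPX4 directly, below the cysteine supply step, does not rule out such interference. If both your lines are shielded, a real difference could vanish.

Seed each line at matched density, then rinse and switch to medium with or without BME at treatment. Keep the serum lot constant and prepare the drug in the corresponding medium. Cover 2 µM to below 1 nM by serial halving, and make sure the solvent controls cope without BME.

Include cell-free blanks for both media, particularly as thiols can reduce resazurin. Convert readings to percent survival using 100 × (treated − blank) / (vehicle − blank). Compare genotypes by their BME-free EC50s, and verify rescue with 1 µM liproxstatin-1.

Experience elsewhere is inconsistent, and your cells may behave differently from neurons. Check by dividing each line's EC50 with BME by its EC50 without.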